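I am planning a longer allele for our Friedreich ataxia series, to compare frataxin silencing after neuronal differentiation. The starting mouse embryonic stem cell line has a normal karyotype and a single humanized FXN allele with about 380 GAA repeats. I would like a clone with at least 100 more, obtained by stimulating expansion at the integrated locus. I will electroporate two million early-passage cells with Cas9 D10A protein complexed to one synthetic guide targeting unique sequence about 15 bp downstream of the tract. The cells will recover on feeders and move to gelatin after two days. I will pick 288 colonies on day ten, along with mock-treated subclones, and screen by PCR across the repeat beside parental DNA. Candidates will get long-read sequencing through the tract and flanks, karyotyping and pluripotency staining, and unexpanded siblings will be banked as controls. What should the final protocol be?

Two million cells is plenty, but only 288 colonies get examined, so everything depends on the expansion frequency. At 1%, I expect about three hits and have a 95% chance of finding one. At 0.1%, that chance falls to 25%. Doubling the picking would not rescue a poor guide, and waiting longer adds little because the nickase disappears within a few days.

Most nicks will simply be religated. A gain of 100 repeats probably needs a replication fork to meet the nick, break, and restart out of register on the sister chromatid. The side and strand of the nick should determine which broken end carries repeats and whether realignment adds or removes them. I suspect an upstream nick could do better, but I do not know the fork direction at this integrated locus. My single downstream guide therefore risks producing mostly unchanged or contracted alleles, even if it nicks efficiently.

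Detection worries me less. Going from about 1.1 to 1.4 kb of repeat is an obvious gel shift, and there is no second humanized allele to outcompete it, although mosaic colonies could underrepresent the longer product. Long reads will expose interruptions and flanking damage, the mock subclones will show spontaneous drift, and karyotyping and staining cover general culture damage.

A pilot is needed, but is guide position the only thing it should vary? Every nicking guide would depend on a fork converting the nick into a break, so they could all fail together. Wild-type Cas9 would supply the break directly. Whether that lengthens or destroys a GAA tract cannot be worked out in advance. Measurements at FXN suggest that cutting nearby usually preserves the tract and gives large gains in roughly 3% of clones, while D10A can give none. The rate is poorly established and results differ between labs, so I will measure it here.

I will deliver my current guide with wild-type Cas9 and with D10A in separate electroporations, beside a mock. On day five I will freeze cells and compare large gains by small-pool PCR. The better pool, probably the nuclease, goes into the 288-colony screen if it reaches about 1% and clearly beats mock. I will sequence the flanks for cut-site indels and bank cut, unexpanded siblings to control for them.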